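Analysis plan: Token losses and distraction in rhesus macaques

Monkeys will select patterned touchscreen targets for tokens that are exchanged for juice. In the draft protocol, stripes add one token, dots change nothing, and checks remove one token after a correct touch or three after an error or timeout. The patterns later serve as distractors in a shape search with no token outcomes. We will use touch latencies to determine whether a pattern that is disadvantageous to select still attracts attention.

Correctly touching checks leaves a monkey two tokens better off than missing them. Capture under the draft could therefore reflect reinforcement, and we will amend training before collecting data.

Errors and timeouts will leave tokens unchanged for every pattern. Correct touches on the loss pattern will remove one token with probability 0.8 and otherwise add one, with the probabilities exchanged for gain. The expected advantage of touching over missing will be −0.6 for loss, zero for neutral and +0.6 for gain. Assignments will be counterbalanced. Each trial will display the pattern with the fewest correct touches, with ties randomized, so that selection history is matched.

Humans largely continue responding under such rules, but extensively trained monkeys may not. We will pilot the schedule and track omissions by pattern and block. Since we cannot interview the animals, selective omissions will be our indicator of deliberate withholding, and we will test whether they accompany greater loss capture.

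Latency contrasts will be gain versus trained neutral, gain versus loss, and loss versus neutral, the last assessed by Bayes factor. A null will leave suppression unresolved.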